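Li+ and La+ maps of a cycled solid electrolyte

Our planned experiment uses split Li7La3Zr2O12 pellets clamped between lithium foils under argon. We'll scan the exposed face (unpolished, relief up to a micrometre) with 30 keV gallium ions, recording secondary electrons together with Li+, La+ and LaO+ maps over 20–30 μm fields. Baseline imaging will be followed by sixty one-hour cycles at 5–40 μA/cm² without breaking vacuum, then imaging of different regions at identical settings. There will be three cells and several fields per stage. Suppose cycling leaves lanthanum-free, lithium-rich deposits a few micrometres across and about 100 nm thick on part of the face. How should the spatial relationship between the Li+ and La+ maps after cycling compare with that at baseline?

On the fresh face, lithium and lanthanum come from the same garnet, so most contrast will come from facet tilt and shadowing. With a micrometre of relief, that could produce bright patches resembling deposits. However, geometry generally brightens or dims Li+, La+ and LaO+ together. To mimic a deposit, it would have to suppress both lanthanum signals almost completely while sparing lithium, and do so only in your cycled fields. That is unlikely, and the baseline and electron images give you a check.

Secondary ions escape from the top nanometre or so, so a 100 nm deposit will hide the garnet unless you sputter through it. An imaging dose of 10^16 ions/cm² removes roughly several nanometres, leaving a good margin provided you avoid prolonged or repeated scans. Ion yield also depends on chemistry, and clean lithium metal can be less bright than its concentration suggests. Over many hours, though, residual oxygen and water should oxidise its surface, favouring Li+ emission, and the lanthanum masking holds either way.

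You should therefore see positively correlated Li+ and La+ maps at baseline, both following the relief, and locally complementary maps after cycling, with lithium-rich patches coinciding with holes in La+ and LaO+. Uncovered garnet will remain positively correlated, so the whole-field correlation should fall, turning negative only if deposit contrast outweighs the relief. Since you are imaging different regions, compare Li+/La+ ratios or pixel scatter plots, in which the deposits should form a new population with strong lithium and almost no lanthanum.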